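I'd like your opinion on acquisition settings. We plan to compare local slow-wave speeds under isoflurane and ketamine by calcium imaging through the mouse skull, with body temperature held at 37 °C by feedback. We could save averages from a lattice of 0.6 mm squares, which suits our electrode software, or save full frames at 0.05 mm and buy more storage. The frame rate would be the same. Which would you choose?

People usually worry first that the drugs will cool the mice differently, but your feedback control takes care of that.

I am more interested in your pooling of unlike pieces into one score. When the mixture itself affects the score, a group can win through its composition alone. Software for predicting protein partners does this when it fills its list with proteins that bind themselves: these easy guesses raise its accuracy without showing any talent for finding new partners.

In your squares, the mixture is one of directions. Local arrival-time slopes that point different ways probably offset each other, leaving a small net delay that reads as rapid travel. Isoflurane waves tend to be the less orderly, so they gain more, and can pass ketamine's even with the same lattice and code. You might announce the opposite ranking to the one in the full frames. You couldn't catch this from the saved averages either, because they make the waves look planar too.

Buy the storage and keep the full frames. From them, make copies at 0.1, 0.2, 0.4 and 0.6 mm, and run transition detection separately on each. Follow speed, planarity, wave count and interwave interval across those spacings for both drugs. Trust a speed advantage that persists toward 0.05 mm, and if the lines cross, present the comparison as scale-dependent.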